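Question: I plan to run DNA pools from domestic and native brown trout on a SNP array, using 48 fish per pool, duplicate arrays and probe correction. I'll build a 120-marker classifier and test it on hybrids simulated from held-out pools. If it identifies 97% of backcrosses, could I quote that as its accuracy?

Best answer: Your training and test data share a measuring method, so whatever it distorts will look confirmed. Mouse geneticists meet this when blots and sequencing both miss an extra normal gene copy, because the untargeted chromosome masks it in both.

Your shared step is pooling. In salmon it can inflate Fst despite correction, possibly because rare alleles go unseen. I'd suspect that 97% is optimistic for trout too.

To find out, type some non-calibration fish both singly and pooled, and compare their Fst against the same population. Then replace 0 and 1 with 0.025 and 0.975, and nudge each population's frequencies toward the other's until panel Fst drops by at least any inflation found. Rerun the simulation and quote that figure as simulated power.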